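It is easy to read extra Acta2-positive cells in a zebrafish heart as activated fibroblasts, since that is what the protein marks in injured mammalian hearts. Yet those that appear when an inhibitor blocks regeneration after surgery lack a fibroblast reporter. A borrowed marker can assign one population's behaviour to another.

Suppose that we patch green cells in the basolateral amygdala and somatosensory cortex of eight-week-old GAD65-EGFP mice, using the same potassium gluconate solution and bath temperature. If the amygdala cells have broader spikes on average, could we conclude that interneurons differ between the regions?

Not yet. Moving EGFP from cortex to amygdala is like moving Acta2 from mammal to fish: it may now mark additional cells. On limited staining evidence, about a third of the green cells in this nucleus are principal neurons, for unknown reasons. Their broad spikes could produce the difference even if the interneurons were identical. Before making the claim:

1. Stain sections from several animals for CaMKII and interneuron markers, and measure the excitatory fraction of green cells.
2. Until that is known, record about 1.5 amygdala cells per interneuron needed, filling each one.
3. Classify densely spiny, CaMKII-positive cells as principal neurons, and sparsely spiny cells with VGAT-positive boutons as interneurons. Size and firing cannot decide, because CCK basket cells are also large and fairly broad-spiking.
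4. Compare regions using confirmed interneurons, and report principal and unresolved cells separately.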